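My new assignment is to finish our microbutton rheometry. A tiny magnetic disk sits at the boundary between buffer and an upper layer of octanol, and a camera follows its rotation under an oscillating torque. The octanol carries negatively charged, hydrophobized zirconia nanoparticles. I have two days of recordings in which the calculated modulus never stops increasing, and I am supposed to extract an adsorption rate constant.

A fit would assume that whatever resists the disk is adsorbed. Yet zirconia is dense and starts above the interface. If water dissolving into the octanol makes it aggregate, it could collect around the disk even while the interface repels it. My constant would then describe settling. Saturating the oil beforehand would not rescue me, since the particles would meet that water immediately.

What I need most is settling as a function of water content. I will leave dispersions for two days in dry, partly wet and saturated oil, and in dry oil over buffer, copying the cell's material and oil depth H. Along the way I will note haze and measure the mass concentration lost, Δc. With particle density ρ and diameter d, ΔcH/(0.6ρd) estimates the monolayers deposited. The idea rests on indirect evidence from silica, so zirconia could behave differently.

If water promotes settling, I will consider only dried-oil data before appreciable deposition. Before fitting even those, I want pendant drop tensions at several pH values, showing a decrease from particle-free blanks that impurities cannot explain. If the tension is unchanged and haze develops, I will report probable sedimentation and give no rate constant.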